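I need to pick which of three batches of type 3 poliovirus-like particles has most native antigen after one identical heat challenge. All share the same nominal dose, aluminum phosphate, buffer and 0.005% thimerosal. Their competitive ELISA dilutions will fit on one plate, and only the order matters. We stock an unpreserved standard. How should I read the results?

Plate-to-plate drift is no concern, since everything fits on one. Your samples do contain something the standard doesn't, and such extras can impair detection, much as ligation leftovers probably inhibit an enzyme that opens sequencing adapters. Thimerosal can lower this assay's maximum signal and change its slope, perhaps by affecting coating antigen or antibody, so percentages could be overstated without a matched reference.

To reverse a ranking, though, it would have to act unequally. At any one dilution, your batches bring equal thimerosal with the same history, and more antigen still gives less colour. Use your ordinary standard, compare replicate wells at the same mid-curve dilution, and choose the batch that reads highest in antigen, reporting just the order.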